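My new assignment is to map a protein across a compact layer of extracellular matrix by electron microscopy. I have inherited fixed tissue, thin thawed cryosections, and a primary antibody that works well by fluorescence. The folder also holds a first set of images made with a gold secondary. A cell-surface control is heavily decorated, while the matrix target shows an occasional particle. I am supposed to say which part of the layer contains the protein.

Images like these probably arise when fluorescent antibodies can enter a cross-linked meshwork but bulkier gold conjugates mostly cannot. Thin sectioning does not guarantee access, and the surface control never tested it. I should therefore not read scarce particles as scarce protein.

I will repeat the labeling with the primary, an unconjugated antibody against the primary's species, and finally gold against that bridging antibody's species, washing between incubations. The bridge may provide extra binding sites within the gold's reach. Since the benefit is not established for every target, I will run two-layer and no-primary sections alongside.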